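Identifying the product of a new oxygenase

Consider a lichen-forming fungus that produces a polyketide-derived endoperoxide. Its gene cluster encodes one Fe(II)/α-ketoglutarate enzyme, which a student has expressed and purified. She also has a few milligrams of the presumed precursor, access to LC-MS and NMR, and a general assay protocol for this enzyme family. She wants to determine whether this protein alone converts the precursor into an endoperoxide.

An endoperoxide and its rearranged isomer have exactly the same mass. Finding the predicted ion therefore does not show that the enzyme's product has survived. General protocols supply 50–100 µM Fe(II), and the unbound excess can cause just such a rearrangement, yielding an isomer stable enough to be isolated and mistaken for the true product.

Begin instead with no added iron, using enzyme purified without chelators to preserve its bound metal. Incubate about 10 µM enzyme with 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5, for 2.5 hours at 30 °C. Add 100 µM FeSO₄ only to a companion tube. Stop both without acid and compare retention times at each candidate mass.

If supplementation replaces a peak with an isomer, characterize the unsupplemented product. Direct support for this precaution is limited, so check whether Fe(II) and ascorbate isomerize that product without enzyme. Protein that is inactive as purified may need up to about one equivalent of iron. When both tubes give identical products, ordinary supplementation is acceptable.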